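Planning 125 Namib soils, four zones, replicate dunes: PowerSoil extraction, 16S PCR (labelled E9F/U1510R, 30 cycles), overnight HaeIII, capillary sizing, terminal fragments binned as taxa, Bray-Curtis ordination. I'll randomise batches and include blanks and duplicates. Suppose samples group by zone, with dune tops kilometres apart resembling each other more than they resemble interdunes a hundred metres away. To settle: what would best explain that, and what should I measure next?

The best explanation is habitat filtering: conditions in each zone select a characteristic community. Next I should measure grain size, moisture, organic carbon, nitrogen, pH, conductivity and major ions in the same soils, and record plant cover and sand stability.

If limited dispersal dominated, neighbouring samples would be most alike. Distant tops resembling each other points instead to shared conditions, with wind supplying bacteria widely. Tops are loose, mobile sand, whereas interdunes are more stable and tend to hold more fine particles and salts.

Unrelated bacteria can share a HaeIII fragment length, but could that create the grouping? The same sequences merge in every sample, which mainly blurs differences. It cannot make matching communities look different by zone, dune after dune, so the pattern stands. Randomised batches also keep processing effects from tracking habitat.

I'll relate the soil measurements to the Bray-Curtis distances by distance-based redundancy analysis, then partition variation between environment and location. I expect soil properties to explain more than distance alone.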